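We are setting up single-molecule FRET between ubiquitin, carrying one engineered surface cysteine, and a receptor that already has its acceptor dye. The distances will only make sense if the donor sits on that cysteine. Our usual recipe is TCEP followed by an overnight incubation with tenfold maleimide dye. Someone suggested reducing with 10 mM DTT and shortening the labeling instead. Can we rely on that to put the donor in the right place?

TCEP and overnight labeling are the usual first choice, but a disulfide dimer can survive that treatment while dye accumulates on amino groups, yielding a probe that still binds. DTT with brief labeling gives cysteine-only attachment in cytochrome b5 T70C. For ubiquitin, it is a sensible starting point that needs verifying.

Give your protein 10 mM DTT for 30 minutes, desalt thoroughly, and immediately add fivefold dye for two hours at room temperature. Calculate distances only from batches whose desalted sample runs as monomer on a nonreducing gel and whose peptide map shows dye exclusively on cysteine.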